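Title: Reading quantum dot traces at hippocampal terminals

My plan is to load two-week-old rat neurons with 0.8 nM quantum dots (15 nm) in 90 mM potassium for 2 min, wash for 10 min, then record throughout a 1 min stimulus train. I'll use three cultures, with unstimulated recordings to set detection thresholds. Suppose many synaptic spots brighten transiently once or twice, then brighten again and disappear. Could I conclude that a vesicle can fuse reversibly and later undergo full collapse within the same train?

A quantum dot is somewhat dimmer in the acidic vesicle lumen, at about pH 5.5, than at extracellular pH. When a fusion pore opens, protons escape and the dot brightens. A 15 nm particle cannot pass through a narrow pore, so it stays put and dims again once the vesicle reseals and reacidifies. Full collapse also brightens the dot, but then frees it to diffuse away. The two kinds of fusion therefore leave different traces.

The main thing to weigh is whether one spot represents one vesicle, since a terminal holds many vesicles within a diffraction-limited area. Could one labelled vesicle flicker while another collapses? If so, the first vesicle's dot would remain after the second had gone, and the spot would step down to a lower brightness. Your spots disappear altogether. Two vesicles would have to lose their dots at the same moment, which is not a plausible explanation for many spots. Subnanomolar loading also favours single dots: a lumen roughly 25–30 nm across has room for only about one, and at 0.8 nM very few vesicles will capture any.

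The shape of the traces supports this reading too. Blinking produces drops to background followed by recovery, whereas your events rise above the resting level, and the final loss directly follows a brightening. Your unstimulated recordings establish how often noise alone would produce such events.

So yes, for spots whose brightenings exceed your thresholds and which then vanish in a single, lasting step, you can conclude that the same vesicle fused reversibly once or twice and later underwent full collapse within the train. Report the fraction of spots showing that sequence in each of the three cultures, along with the intervals between events.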